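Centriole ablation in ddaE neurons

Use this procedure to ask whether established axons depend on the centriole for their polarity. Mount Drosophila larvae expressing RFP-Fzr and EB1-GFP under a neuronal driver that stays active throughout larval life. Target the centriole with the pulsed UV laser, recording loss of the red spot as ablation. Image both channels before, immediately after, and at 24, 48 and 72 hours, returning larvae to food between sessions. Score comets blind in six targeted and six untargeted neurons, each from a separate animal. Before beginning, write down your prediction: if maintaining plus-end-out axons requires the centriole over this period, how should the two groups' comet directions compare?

I start from what a comet tells me. EB1-GFP marks growing plus ends, so in a normal ddaE axon nearly all comets move away from the cell body. If the centriole is needed to maintain that arrangement, removing it should allow comets moving towards the cell body to appear.

My first worry is that losing the red spot might only mean I have bleached the RFP, leaving an intact centriole and a falsely normal axon. Immediately after the pulse, I couldn't tell the difference. But the driver stays active, so the neuron keeps making RFP-Fzr, and I image the red channel again at 24, 48 and 72 hours. To keep fooling me, a surviving centriole would have to take up essentially no fresh or unbleached protein for three days. That is unlikely for a regulatory protein that associates reversibly with the centriole. A bleached spot should return, identifying a failed ablation, while continued absence, with spots still visible in untargeted neurons, is good evidence of destruction.

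I also wonder whether laser damage could disturb polarity by itself, since severe injury, particularly severing the axon, reorganizes microtubules in these neurons. However, a focused shot in the cell body is unlikely to cut the axon, and damage on that scale should be visible in the GFP channel as a broken process or dying cell. If polarity did change, an off-centriole shot would be a sensible follow-up, but this doesn't alter the prediction.

I would write down that, if maintenance requires the centriole, both groups will start with nearly all axonal comets moving outward. Targeted neurons whose spot stays absent will then develop a growing fraction of inward comets over 24–72 hours, giving mixed polarity, while untargeted neurons remain plus-end-out. If both groups instead stay plus-end-out, the centriole is not required over this period.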